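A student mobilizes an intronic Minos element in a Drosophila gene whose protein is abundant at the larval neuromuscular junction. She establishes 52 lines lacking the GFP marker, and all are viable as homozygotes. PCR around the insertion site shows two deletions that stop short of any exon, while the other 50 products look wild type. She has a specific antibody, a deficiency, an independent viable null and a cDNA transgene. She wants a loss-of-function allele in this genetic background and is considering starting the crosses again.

Question 1. Has she shown that her collection contains no useful mutants?

Answer. No. She has measured fragment lengths near one site, which misses tiny changes and anything beyond the primers. A Minos line can have no detectable protein even though the element is gone and the exons are intact. Viability is uninformative because the null survives too. She should test all 52 lines for protein before throwing any away or calling one a control. Only one characterized allele supports this concern, so she cannot predict how many she will find, if any.

Question 2. How should she carry out that test?

Answer. She first verifies that junction staining is absent in the null. She then dissects homozygous larvae from each line and processes them with positive and null controls. Using unsaturated images, she subtracts each image's background from the mean junction intensity to obtain S. Residual signal equals (S_line − S_null)/(S_control − S_null), and the spread among control larvae determines the cutoff. She keeps consistently dim lines and may drop normally staining lines with no other hint of a lesion. She should remember that an inactive protein can still bind antibody, and that isoforms without the epitope go unseen.

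Question 3. Suppose a line with a wild-type band does not stain. What should follow?

Answer. She crosses it to the deficiency and the independent null, comparing staining and a quantitative trait, such as bouton number, with the corresponding heterozygotes. If it fails to complement, she tests rescue with the cDNA. She then sequences the whole locus, including every intron, beside the parental chromosome and a precise excision verified to have normal protein and phenotype. These comparisons expose strain polymorphisms that the reference genome would not resolve.

If she finds only a few altered intronic bases, she checks their conservation in other Drosophila species and keeps the allele. Conservation would suggest regulatory function without proving causation, since a rearrangement might have escaped detection. The line could also be a strong hypomorph, so she should repeat key results with the independent null.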